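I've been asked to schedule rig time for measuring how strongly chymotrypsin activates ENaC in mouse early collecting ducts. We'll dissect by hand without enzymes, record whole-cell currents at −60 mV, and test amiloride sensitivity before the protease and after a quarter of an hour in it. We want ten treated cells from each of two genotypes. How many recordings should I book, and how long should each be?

The obvious worry is that digestion during isolation would cleave the channels, but we use no enzymes there.

That leaves the lone reading long after the trigger. Responses can wear off unobserved, making brief look like feeble. Mangabey blood cells can seem to make almost no interferon if it's trapped for staining only after their short burst has passed.

My second amiloride test could be equally late. With trypsin, tubule current usually tops out within 3–5 minutes and then wanes, probably through degradation, while this segment also drifts upward untreated. For chymotrypsin I can only suspect a decline, but I might lose real activation and measure mostly drift.

I'll book pilot time courses first, then forty successful recordings, adding ten mock-exchange cells per genotype. Each gets 4 µM amiloride in continuous two-minute cycles, two before the switch and at least three after, so about ten minutes. Unless the pilots justify another fixed time for all groups, I'll divide amiloride-sensitive current at +3 minutes by that at −1 minute and subtract the matching mock cells' mean ratio.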